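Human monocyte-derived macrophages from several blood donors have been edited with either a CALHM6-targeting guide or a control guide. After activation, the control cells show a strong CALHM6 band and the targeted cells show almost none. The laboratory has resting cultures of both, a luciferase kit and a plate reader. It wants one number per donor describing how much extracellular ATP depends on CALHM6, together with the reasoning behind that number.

Begin with what fills the well. If cells release ATP at rate J into volume V, and ATP decays with rate constant k, its concentration C follows dC/dt = J/V − kC.

Write J = B + Nq, where B is background release, N is the amount of surface CALHM6 and q is the release associated with each unit. An immunoblot measures total protein, which need not reflect N. CALHM6 appears to remain mostly internal until activation recruits it. With N near zero, control and edited cells both give J ≈ B. This probably explains why a short calcium-free pulse, effective for CALHM1, misses CALHM6.

For constant k, ATP released at time t contributes to the final reading at time T in proportion to exp[−k(T − t)]. A useful assay must therefore raise N, reduce k and allow a long collection. The steps follow from these needs.

1. Seed about 150,000 resting cells per well of a 48-well plate, matching density and volume. Retain the medium's normal calcium and magnesium.
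2. To promote expression and recruitment, add 50 µg/ml poly(I:C) with 100 ng/ml LPS. Leave parallel wells of both cell types unstimulated.
3. To reduce k, give all wells 1 mM ARL 67156 at that same moment.
4. Wait three hours at 37°C. Any medium change would discard what has accumulated.
5. Convert supernatant luminescence to concentration using nanomolar standards in matching medium.
6. Subtract unstimulated from stimulated values to obtain ΔC for each cell type. Assuming activation changes B equally in both, each donor's result is ΔC(control) − ΔC(edited).

The difference may be only around ten nanomolar, so use LDH release to check for lysis, and follow an ATP spike for three hours to check that k is small.

The recipe has limited support from mouse cells, so pilot several collection times in human cultures. A positive result establishes neither a calcium requirement nor passage of ATP through the pore itself.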